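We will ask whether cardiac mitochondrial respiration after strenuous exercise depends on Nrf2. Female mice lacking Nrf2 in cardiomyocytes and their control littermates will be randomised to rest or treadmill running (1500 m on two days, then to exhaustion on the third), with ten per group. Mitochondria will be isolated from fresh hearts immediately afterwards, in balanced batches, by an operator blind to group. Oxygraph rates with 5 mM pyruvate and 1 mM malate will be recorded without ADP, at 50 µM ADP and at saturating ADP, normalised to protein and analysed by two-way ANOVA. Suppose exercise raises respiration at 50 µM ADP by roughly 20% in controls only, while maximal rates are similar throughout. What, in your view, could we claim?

The telling detail is that the difference appears at submaximal ADP while maximal rates match. One might wonder whether isolation damaged outer membranes unequally, particularly in exercised knockout hearts, and let cytochrome c escape. However, that loss would limit respiration most at saturating ADP, when demand on electron transport is greatest. Similar maximal rates therefore argue against it explaining a 20% difference at 50 µM ADP, and balanced, blinded isolation makes a handling bias unlikely as well.

Provided the genotype by exercise interaction supports it, you could claim that strenuous exercise increases cardiac mitochondrial respiration at submaximal ADP, and that this response depends on cardiomyocyte Nrf2. Report the interaction with its confidence interval, since significance in controls alone does not establish that the genotypes respond differently.

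The pattern is consistent with greater ADP sensitivity without a change in maximal capacity. State it for mitochondria oxidising pyruvate and malate, isolated from female mice immediately after this protocol, and give the rates without ADP and the running distances alongside it.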